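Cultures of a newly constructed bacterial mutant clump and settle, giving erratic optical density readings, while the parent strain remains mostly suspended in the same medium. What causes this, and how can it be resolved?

The likeliest cause is autoaggregation from an altered cell surface. Losing capsule or O antigen, or making more adhesin, lets cells stick together, so this may be a real phenotype. Examine mutant and parent by phase contrast to separate the possibilities.

1. Clumps of normal cells indicate aggregation. Vortex a sample for 30 seconds and read immediately. If needed, try PBS with 5 mM EDTA or 0.05% Tween 20, treating the parent and blank identically. Faster shaking or baffled flasks can help with aerobes.
2. Chains or filaments indicate a separation or division defect. Mixing won't fix that, so measure biomass another way.
3. Debris and stringy clumps suggest lysis. Dispersal by DNase I (about 20 µg/mL with magnesium, 15 minutes at 37 °C) implicates released DNA. Sample earlier and try gentler growth conditions.

Streak for purity, then test independent mutants and a complemented strain. If only one clone clumps, or complementation fails, suspect a secondary mutation, polarity or a phase variant, and sequence or rebuild it.

If clumps persist, measure total protein or dry weight from whole replicate cultures, since colony counts will also underestimate growth. To quantify the phenotype itself, leave matched suspensions standing and follow the optical density near the surface for a few hours.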